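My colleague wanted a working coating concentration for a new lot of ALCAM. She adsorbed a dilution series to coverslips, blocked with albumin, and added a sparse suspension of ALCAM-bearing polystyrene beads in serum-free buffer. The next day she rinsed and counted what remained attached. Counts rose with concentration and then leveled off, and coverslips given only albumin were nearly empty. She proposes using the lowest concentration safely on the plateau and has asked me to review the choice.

The usual approach is to coat glass with a dilution series and count what sticks, and its flaw is that living cells can supply their own adhesive. Even at low density, without serum and within a day, they apparently shed enough protein to support attachment and axon growth, concealing the coating's effect. Evidence differs between laboratories, so anyone plating cells should check a ligand-free surface. Where that background appears, measuring density dependence calls for glass passivated with polyethylene glycol, with the protein tethered in one orientation to anchors of known spacing.

Here, however, the objects being counted are polystyrene beads. They cannot make proteins or lay down a matrix, and the nearly empty albumin controls show that nonspecific sticking is small. There is no reason to order patterned surfaces.

I would approve her plan. She should subtract the blank, plot counts against coating concentration, and confirm her chosen plateau value on independently coated coverslips. She should report it as the concentration of the coating solution, since that is what she controlled.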